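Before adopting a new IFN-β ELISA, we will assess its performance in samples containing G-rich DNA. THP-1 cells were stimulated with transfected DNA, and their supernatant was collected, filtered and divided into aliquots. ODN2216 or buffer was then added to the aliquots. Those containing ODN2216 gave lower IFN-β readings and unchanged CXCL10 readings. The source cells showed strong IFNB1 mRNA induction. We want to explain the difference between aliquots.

We will investigate assay interference. When G-rich DNA is transfected into living monocytes, low interferon with preserved mRNA calls for translation measurements, because CXCL10 can escape a general shutdown. Here the oligonucleotide was added after the cells were removed, so it cannot have affected synthesis. We will spike known IFN-β into medium with and without ODN2216 and calculate recovery as 100 × (spiked reading − unspiked reading) / concentration added. Poor recovery that improves on dilution will support interference, which we will confirm with a different antibody pair.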